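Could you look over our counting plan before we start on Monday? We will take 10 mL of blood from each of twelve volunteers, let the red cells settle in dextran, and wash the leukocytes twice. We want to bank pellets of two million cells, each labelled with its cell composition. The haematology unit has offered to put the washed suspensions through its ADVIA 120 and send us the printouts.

Use those printouts only for the baso-channel total, which depends on nuclear features. Divide two million by that concentration to get each aliquot's volume.

For the labels, count a stained cytospin of every suspension, or run flow cytometry with lineage markers, and multiply each fraction by two million. However carefully you handle them, neutrophils shed myeloperoxidase during isolation. The ADVIA sorts cells by that enzyme, so it will call some of them monocytes. Its differential would therefore overstate your monocytes and understate your neutrophils, even on a printout without warnings.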